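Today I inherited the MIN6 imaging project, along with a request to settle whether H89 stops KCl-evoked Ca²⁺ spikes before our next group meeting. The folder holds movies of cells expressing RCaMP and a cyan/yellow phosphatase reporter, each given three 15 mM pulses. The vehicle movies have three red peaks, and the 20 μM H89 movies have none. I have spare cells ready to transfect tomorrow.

I cannot call the spikes absent yet, since RCaMP's roughly micromolar Kd could hide small ones. I need YC-Nano50, which half-saturates near 50 nM. It shares the phosphatase reporter's colors, so tomorrow's sister dishes get only YC-Nano50 and RCaMP. I'll pulse them identically with vehicle or H89 present throughout, checking that both sensors follow the vehicle pulses. I'll count reversible yellow/cyan rises that track KCl and exceed buffer-only changes. If only YC-Nano50 responds under H89, I'll report that spikes persist in parallel cells, with their size undetermined.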